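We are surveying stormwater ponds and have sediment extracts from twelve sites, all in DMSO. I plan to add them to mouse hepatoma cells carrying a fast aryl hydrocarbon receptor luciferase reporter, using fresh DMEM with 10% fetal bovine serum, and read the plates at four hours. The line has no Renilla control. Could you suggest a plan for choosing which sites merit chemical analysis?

Change the exposure fluid first, or contaminated sites may look clean. DMEM can itself activate this receptor, reaching hundreds of times the signal in phosphate-buffered saline (PBS) despite protection from light. Fetal serum quenches that too variably to provide a dependable control.

1. Establish your own baseline, because the limited evidence may not transfer to your mouse line. Across several days, read vehicle in medium, PBS and pure adult human serum, with and without the antagonist CH-223191 at 10 µM. You want low, repeatable readings with little antagonist effect.
2. Rinse overnight cultures, then add non-toxic, subsaturating extract dilutions in warm calcium- and magnesium-free PBS, keeping DMSO at 0.1%. Test extracts, vehicle and a reference agonist in triplicate, with and without antagonist.
3. Allow four hours at 37°C, verify attachment, and lyse. Measure viability on a parallel plate.
4. Express each signal relative to mean vehicle in the same fluid.
5. Run the leading extracts again in the human serum. Sites can trade places when the fluid changes, so keep both rankings and confirm candidates by Cyp1a1 mRNA.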